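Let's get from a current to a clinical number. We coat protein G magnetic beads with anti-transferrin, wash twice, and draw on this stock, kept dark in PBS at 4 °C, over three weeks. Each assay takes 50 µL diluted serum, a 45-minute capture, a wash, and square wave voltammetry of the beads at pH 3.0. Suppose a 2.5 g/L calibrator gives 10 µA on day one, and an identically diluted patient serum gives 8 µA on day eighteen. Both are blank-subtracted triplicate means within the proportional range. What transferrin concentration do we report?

The currents are blank-subtracted and proportional, and the identical dilutions cancel, so I get 2.5 g/L multiplied by 8/10, or 2.0 g/L. That assumes the response per unit of transferrin is the same in both measurements.

My first question is whether the beads have aged. To explain the whole difference, they would need to lose a fifth of their effective capture in seventeen days. IgG and protein G normally remain functional for months in neutral buffer at 4 °C, and their association holds well in PBS. Any antibody that dissociates in the closed stock can rebind, with no serum IgG there to compete. The pH 3 step would disrupt that association, but only the aliquot being measured encounters it. With clean, properly resuspended stock, I would roughly expect a loss of a few percent, well short of twenty. The ordinary control serum run with a patient sample would reveal anything larger.

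I also consider what generates the current, since the peak isn't specified. If it comes from the protein, the conversion is direct. If it comes from released iron, the calibrator and sample need comparable iron loading, for example by saturating both before capture. I am told that the response is proportional in this transferrin assay, and nothing given indicates such a mismatch, so I have no basis for adjusting the number.

I would report 2.0 g/L, equivalent to 200 mg/dL, with no correction for bead age and no further dilution factor.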